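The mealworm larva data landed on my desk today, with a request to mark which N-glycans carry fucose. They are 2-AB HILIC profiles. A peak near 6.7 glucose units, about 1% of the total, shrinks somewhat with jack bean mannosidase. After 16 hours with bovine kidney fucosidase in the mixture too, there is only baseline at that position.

This could be a fucose-free hybrid. The fucosidase may harbour up to about 0.2% β-N-acetylglucosaminidase, which over 16 hours could plausibly take off a GlcNAc cap and hand the remainder to mannosidase. I haven't shown that for our lot, but the empty baseline cannot establish fucose. I'll try glucosaminidase by itself and look for movement to about 6.2 glucose units. I'll also get the parent's mass, to distinguish an extra GlcNAc (203.08 Da) from fucose (146.06 Da), or find both. Until then, I won't count it as fucosylated.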